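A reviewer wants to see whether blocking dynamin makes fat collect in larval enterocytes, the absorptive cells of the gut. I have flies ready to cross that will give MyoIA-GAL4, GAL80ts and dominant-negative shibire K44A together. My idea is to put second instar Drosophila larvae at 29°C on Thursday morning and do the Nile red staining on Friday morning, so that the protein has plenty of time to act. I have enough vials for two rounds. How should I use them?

Dissect on Thursday afternoon, roughly 6 hours after the larvae go into the warmth. K44A in second instar enterocytes produces a short-lived accumulation: most of the posterior midgut is full of droplets at 6 hours, and very little is left at 24. Why it clears has not been resolved, but Friday's pictures alone could wrongly suggest that nothing had happened.

Spend the first round verifying that schedule. Take larvae raised at 18°C, put them on warm, dyed food at 29°C, and stain at 0, 6 and 24 hours. Give driver-only controls exactly the same treatment. The dye shows whether they keep eating, and if they don't, later changes cannot be read purely as transport effects.

If controls change just as the K44A guts do, review your food, temperature and staging. If nothing fills, try 3 and 12 hours and confirm expression. Continued loading above controls would allow a later harvest. If you see the expected filling and emptying only with K44A, use round two for the reviewer's figure, staggering the vials so that each gets 6 hours.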